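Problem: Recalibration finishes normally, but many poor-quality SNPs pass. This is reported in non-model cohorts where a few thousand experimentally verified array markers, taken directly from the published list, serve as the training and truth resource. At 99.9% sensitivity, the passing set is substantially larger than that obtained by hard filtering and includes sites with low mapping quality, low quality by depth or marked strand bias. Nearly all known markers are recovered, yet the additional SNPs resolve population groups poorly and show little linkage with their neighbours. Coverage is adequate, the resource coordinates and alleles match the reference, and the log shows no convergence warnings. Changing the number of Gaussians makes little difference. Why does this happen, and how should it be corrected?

The likeliest cause is an unfiltered truth set. Markers verified on an array can still sequence badly, for example in repeats or paralogues. Recovering 99.9% of them forces the VQSLOD cutoff low enough to admit similar artefacts, and training on them also distorts the model.

To confirm, inspect the lowest-scoring truth sites. Remove markers with QD < 2, MQ < 40, FS > 60, SOR > 3 or excessive depth in the cohort, then recalibrate. Compare tranches from 95 to 99.5%, judging the added SNPs by Ti/Tv and local linkage rather than marker recovery.

If too few markers remain, supplement training with stringently filtered calls shared by several callers, while keeping the cleaned truth set. If poor sites still pass, use hard filtering instead.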